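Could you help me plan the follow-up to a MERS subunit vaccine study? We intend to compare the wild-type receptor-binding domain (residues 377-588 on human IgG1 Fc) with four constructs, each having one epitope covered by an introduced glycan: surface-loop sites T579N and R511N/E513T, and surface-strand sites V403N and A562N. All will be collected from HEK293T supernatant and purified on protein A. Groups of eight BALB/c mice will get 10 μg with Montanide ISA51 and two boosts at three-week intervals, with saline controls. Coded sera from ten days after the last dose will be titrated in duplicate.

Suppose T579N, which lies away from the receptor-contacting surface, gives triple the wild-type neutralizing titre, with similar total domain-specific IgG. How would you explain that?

The T579N protein acquires its extra glycan as it enters the endoplasmic reticulum, then folds, forms its disulfides and passes quality control before secretion. It meets the same brief acid elution from protein A and the same emulsification as the wild type. In the draining lymph node, B cells encounter an exposed receptor-binding surface, while those recognizing the patch around residue 579 find sugar in the way. They capture less antigen and compete less well for T-cell help, leaving more for clones directed elsewhere, an advantage that each boost reinforces.

One risk is that the molecule arrives with an altered fold, so that distant epitopes explain the difference. However, 579 lies in a surface loop near the end of the domain, where a glycan is usually well tolerated. Substantial misfolding should destroy conformational neutralizing epitopes and lower the titre. A distortion that instead triples it is unlikely, and folding would be a greater concern for a construct that lost activity.

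The glycan might also change uptake or persistence and simply make the protein more immunogenic. An effect large enough to triple neutralization should raise total domain-specific IgG too, and that has stayed similar.

The best explanation is immune refocusing. The region around 579 is an immunodominant, non-neutralizing or weakly neutralizing epitope, and covering it redirects a similarly sized response towards neutralizing sites. For the follow-up, confirm glycan occupancy by mass spectrometry and retained binding to DPP4 and conformational antibodies. Then test the prediction directly: T579N sera should compete less with antibodies to the 579 patch, and more with DPP4 and antibodies to the receptor-binding surface. If they do, T579N is the construct to advance to protection studies.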